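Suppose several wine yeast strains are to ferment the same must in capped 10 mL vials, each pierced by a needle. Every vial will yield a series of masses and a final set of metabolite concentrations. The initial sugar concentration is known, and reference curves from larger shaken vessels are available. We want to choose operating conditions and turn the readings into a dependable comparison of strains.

1. Fermentation converts sugar to ethanol and CO2, and the gas leaves through the vent. Released CO2 in g/L is therefore approximately mass lost in grams divided by must volume in litres. Weigh two or three times daily and smooth the series by loess with span 0.45.

2. Sugar fixes the expected total: theoretical CO2 = 0.482 × initial sugar, in g/L. Call the time to 2 g/L the lag. Subtract it from the times to 35%, 50% and 80% of the total to separate pace from starting delay.

3. Each result reflects both the strain and its vial's environment. Shaking adds environmental variation, probably through oxygen uptake, and that variation obscures strain differences. Hence the most repeatable starting choice is **5 mL of must, unshaken**. Use sterile-filtered must, 2 × 10⁶ viable cells/mL, a 26G vent and 24 °C.

4. Aeration also shifts the means, which replication cannot repair. Shaking 5 mL generally reduces acetic acid. At 3 mL there is more headspace per unit of liquid, and the effect reverses: acetic acid and acetaldehyde both greatly exceed wine concentrations.

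5. These compounds account for little of the sugar's carbon, so they can change severalfold while CO2 barely moves. Either shaken fill can thus match the larger vessels' mean curves. It follows that chemistry needs its own check. Once sugar is under 1.5 g/L, compare with wine's approximate 20–80 mg/L acetaldehyde and 0.2–0.6 g/L acetic acid. If both run high across strains, suspect excess air.

6. This reasoning does not prove a universal optimum. Other static volumes remain untested, and findings vary between labs. Pilot about four strains with six replicates per condition. Compute CV = 100 × standard deviation / mean for each strain and trait, average over strains, and sum separately for kinetics and metabolites. Choose the smallest sums, expecting a CV under about 3% for total CO2 loss.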